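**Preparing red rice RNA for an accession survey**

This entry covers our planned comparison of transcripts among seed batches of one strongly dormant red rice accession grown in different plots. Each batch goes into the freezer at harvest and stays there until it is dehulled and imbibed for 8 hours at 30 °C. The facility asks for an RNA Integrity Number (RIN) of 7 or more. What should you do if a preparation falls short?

Most people would extract the sample again, and here that is correct.

1. Read the storage history, because it determines what score to expect. In at least one red rice, seeds afterripened dry for 16 weeks at 30 °C give RIN 6–7 after imbibition while still germinating fully. If a second extraction method leaves that gap in place, such samples are sequenced and the confound with dormancy is reported. Our batches go straight into the freezer, so that allowance does not apply. Imbibed dormant seeds normally give about 8–9.

2. Look at the electrophoresis trace. Confirm that the ladder ran properly and that the sample was within the assay's concentration range, since a poor run can give a misleading number. Rerun an aliquot if either is in doubt.

3. Compare the other preparations from that session. A single low value directs attention to that tube's handling. Several low values suggest something shared, such as a reagent or a delay during grinding.

4. Re-extract from spare frozen powder with fresh RNase-free reagents. Keep the powder frozen until it meets the lysis buffer, because thawing lets tissue RNases act. Use a protocol suited to starchy seeds and avoid overloading it, since starch interferes with RNA recovery.

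5. Process powder from a sample that has already passed alongside it. If both now fail, look for a fault in the procedure. If only the original sample fails again, its powder may be compromised, so imbibe and grind fresh seeds from that batch.

6. Measure the new RNA and record both attempts. The record helps the next person spot a recurring fault. Store the RNA in aliquots at −80 °C to avoid repeated thawing.

7. Keep the cutoff at 7 for every plot, and submit the replacement once it passes.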